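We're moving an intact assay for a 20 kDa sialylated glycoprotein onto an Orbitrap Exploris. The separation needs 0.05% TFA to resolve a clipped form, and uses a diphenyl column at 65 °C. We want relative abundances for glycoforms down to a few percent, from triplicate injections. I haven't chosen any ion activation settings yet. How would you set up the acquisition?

You have an additive that sticks to ions, and more than one place to knock it off. The numbers controlling those places aren't on a shared scale, so choosing the largest can leave the complexes intact. In your assay, leftover TFA would move signal from each glycoform into satellites that could overlap the minor forms and inflate them.

On an Exactive Plus, maximum in-source CID, 100 V, can leave adducts at about 30%, no better than having it off. All Ion Fragmentation at only 10 eV leaves about 3%, probably thanks to more effective collisions in the nitrogen-filled cell. Your source is different, and in-source CID succeeds on some setups, so measure before choosing.

Keep the TFA, since halving it is unlikely to clear adducts anyway. Compare no activation, in-source CID and the lowest collision-cell energy without precursor isolation, in triplicate. For a strong, a medium and a weak glycoform, track unadducted intensity and satellites at n × 113.993/z, for n from 1 to 3 and charge z. Adopt the gentlest condition that suppresses the satellites without increasing sialic acid loss at 291.095 Da.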